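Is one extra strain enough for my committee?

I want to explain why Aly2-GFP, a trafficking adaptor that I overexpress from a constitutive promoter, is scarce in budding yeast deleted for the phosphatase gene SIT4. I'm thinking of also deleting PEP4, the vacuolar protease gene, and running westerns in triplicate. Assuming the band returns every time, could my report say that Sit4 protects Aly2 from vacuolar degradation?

Expect the band to return strongly, but that sentence won't follow. In Sit4-deficient budding yeast, the overexpressed Aly2-GFP recovered by deleting PEP4 is cytoplasmic. There is no buildup of vacuolar GFP with the protease or without it. The rescue probably works indirectly, and replicating a western cannot locate it.

Your best investment is an afternoon of microscopy. Take wild type, both single deletions and the double, label vacuoles with 15 μM CMAC dye, and compare the two channels in individual cells. Your proposed claim needs GFP inside vacuoles, plus evidence of digestion, such as a free GFP band around 27 kDa that depends on Pep4.

With cytoplasmic recovery, move on to transcript measurements and a decay time course after blocking translation with 0.1 mg/mL cycloheximide. Aly2 still decays in the double mutant, only more slowly, and even that slowing doesn't identify a compartment.

Show your committee the images next to the western, and write: "Deleting PEP4 increases Aly2-GFP abundance in cells lacking Sit4."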